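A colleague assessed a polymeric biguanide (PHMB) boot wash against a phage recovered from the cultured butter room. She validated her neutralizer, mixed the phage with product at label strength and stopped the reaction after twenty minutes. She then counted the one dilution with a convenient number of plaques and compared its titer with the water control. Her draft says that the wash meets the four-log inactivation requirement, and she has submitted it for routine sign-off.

Low plaque counts after PHMB treatment can arise in two ways. Phages may be destroyed, or they may remain infectious in clusters that produce one plaque each. In principle, clusters of ten look like a full log of kill. Her single plate cannot separate these explanations, and neither can her neutralizer control, in which phage never faces the working sanitizer.

Before sign-off, she should repeat the exposure three times, sampling beforehand and at 2, 10, 20 and 30 minutes. She should plate an unbroken tenfold series extending past the first expected empty plate, then compute a titer from each dilution. The warning signs are counts that fail to shrink tenfold at each step and titers that fall and then recover beyond the water control's scatter.

Should either keep appearing, she must not average it away. The draft should call inactivation unquantifiable, note suspected aggregation and list the highest well-supported titer at or after twenty minutes as minimum survival. Orderly data would justify the wording "reduction in plaque-forming units," though stable clusters would remain possible.

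Support for this effect is limited and qualitative. Electron micrographs of treated and untreated phage would help her tell intact clusters from damaged particles before she claims kill.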